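One missing copy of Ift88 can be enough to leave mouse muscle stem cells short of cilia and poorer at repair. I would happily have counted those animals as controls for the full knockout. Doing so drags the baseline down and makes the gene look less important.

Today's other reading concerned cells with faulty protein quality control. Even a fluorescent tag can kill them, so expressing a test protein's toxicity relative to the tag disguises their vulnerability. The biology differs, but both comparisons subtract a smaller dose of the very outcome being measured.

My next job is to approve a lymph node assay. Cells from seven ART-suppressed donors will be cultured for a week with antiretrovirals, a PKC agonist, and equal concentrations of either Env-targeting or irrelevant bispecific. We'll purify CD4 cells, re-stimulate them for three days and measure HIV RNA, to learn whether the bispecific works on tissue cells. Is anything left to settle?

Nothing in this design goes untreated, so I couldn't tell if the reference had already used up the available fall. Agonist-treated controls might be my single-copy mice. And just as the tag harms only certain lines, the trouble might affect only certain donors. With blood cells, agonist alone does lower re-stimulated RNA in some people, for reasons not established. For lymph node that is only a suspicion, but I could end up declaring tissue cells resistant to a perfectly good bispecific.

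I can't omit the agonist as I would those mice, since it is there to expose the targets. I'll ask for replicate vehicle and agonist-only arms from each donor, re-stimulated at equal viable numbers. Their ratio should be near one if my suspicion is wrong. If cells run short, I'll keep vehicle and use irrelevant-bispecific/vehicle as a rougher estimate. I'll fix a rule for drops beyond replicate variation before seeing the active arm, retain every donor, and label null results in affected donors inconclusive.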